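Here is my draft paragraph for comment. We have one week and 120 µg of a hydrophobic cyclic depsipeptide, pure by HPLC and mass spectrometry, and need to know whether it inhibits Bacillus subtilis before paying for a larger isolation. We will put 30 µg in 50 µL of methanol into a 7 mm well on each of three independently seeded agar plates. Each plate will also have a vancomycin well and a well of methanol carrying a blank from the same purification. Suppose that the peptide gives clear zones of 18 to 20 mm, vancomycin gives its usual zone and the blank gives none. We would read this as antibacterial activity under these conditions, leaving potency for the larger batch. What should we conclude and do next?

Three wells use 90 µg and leave 30 µg, so there is little room for extras, and any addition would have to be capable of changing the purchase decision.

Is the zone physically believable? A 19 mm circle in agar 4 mm deep contains about 1.1 mL, so 30 µg averages roughly 25 to 30 µg/mL across it, with less at the edge. That is a sensible range for an antibacterial peptide. Hydrophobicity could cause precipitation or slow diffusion while the lawn grows, but both would shrink the zone. They would have made a negative result ambiguous, and they do not undermine clearing that extends about 6 mm beyond the well.

Could methanol be responsible? Fifty microlitres spread through that volume is around 4% before evaporation, and more near the rim, so I would wonder if there were no control. However, the blank delivers the same solvent on the same plates and does nothing. It also carries whatever the column and purification solvents contribute, which makes residual acid or leached material an unlikely explanation.

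A very potent contaminant from the producing organism would be absent from that blank. Yet at 1% of the sample it would supply only 0.3 µg, and it would have to produce this whole zone while escaping both HPLC and mass spectrometry. That is possible but remote, and the larger isolation is the natural place for it to show itself. The peptide might act by disrupting membranes like a detergent, but that would still be inhibition, and the draft claims neither selectivity nor mechanism.

Three independently seeded plates agreeing within 2 mm make a lawn defect implausible, and vancomycin shows that the assay behaved normally. Comparing its diameter with the peptide's would say little about potency, which the paragraph rightly defers.

I am confident that the reading stands as written. On those results, the peptide inhibits Bacillus subtilis under these conditions, and the next step is to pay for the larger isolation and measure potency with that material.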